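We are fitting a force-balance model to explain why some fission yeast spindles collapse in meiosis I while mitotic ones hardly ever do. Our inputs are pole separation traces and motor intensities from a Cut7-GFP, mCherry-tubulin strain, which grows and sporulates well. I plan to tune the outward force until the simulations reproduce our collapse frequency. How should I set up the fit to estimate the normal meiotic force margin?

Most people would fit those traces directly, but that could build a tag defect into your estimate. Collapse is what insufficient Cut7 produces, and Cut7-GFP can cause it in a minority of meiosis I spindles while largely sparing mitosis and spore formation. Establish which inputs represent normal cells first.

Film your strain beside one with untagged Cut7 and identical mCherry-tubulin. Include rich-medium mitosis, mitosis on the mating pad and meiosis I, so that medium and division type can be told apart. Collect stacks each minute for three to four hours.

Count collapsed and monopolar spindles, then compare length, duration and velocity within assembly, metaphase and anaphase. Allow enough controls, since zero collapses in n cells only bounds the rate near 3/n. A 5% bound takes about sixty.

Fit the mechanics and collapse frequency to the untagged data. Use Cut7 intensities, normalized to tubulin, only from matching phases, and treat them as approximate native levels. If the excess collapse disappears without GFP, your original fit would have estimated the fusion's force margin.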